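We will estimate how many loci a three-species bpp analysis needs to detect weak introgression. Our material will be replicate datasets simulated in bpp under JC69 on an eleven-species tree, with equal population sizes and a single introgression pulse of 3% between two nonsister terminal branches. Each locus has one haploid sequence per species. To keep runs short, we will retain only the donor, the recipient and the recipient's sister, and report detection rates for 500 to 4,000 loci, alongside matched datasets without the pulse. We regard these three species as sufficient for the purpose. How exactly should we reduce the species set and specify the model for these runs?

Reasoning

My first concern is whether dropping eight species could mimic introgression. An omitted donor can do that, but your only pulse has both ends retained. Pruning could also merge ancestral branches with different population sizes, but yours are equal. The retained sequences should therefore follow exactly the three-species model.

Could pruning hide the pulse instead? Keeping the recipient's sister preserves the informative contrast, and bpp uses coalescence times as well as topologies, so under a clock it needs no outgroup. One sequence per species leaves tip population sizes uninformed but still permits detection. A 3% pulse may often be missed at 500 loci, which is what you are measuring.

I am therefore fairly confident that ordinary subsetting will work. Delete the other eight sequences from every alignment and update the sequence count in each locus header. Keep all sites and loci, including those that become invariant. List only the three species in the Imap file and the species&tree block, with one sequence each, and treat the data as phased.

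Fix the tree with recipient and sister together and the donor outside, setting speciesdelimitation and speciestree to 0. Add one unidirectional event from the donor's terminal branch to the recipient's, with both ends at the same time, more recent than the recipient's split from its sister. Use JC69, a strict clock, a shared theta to match the simulation, and a uniform prior on phi. Scale the root age prior to the common ancestor of these three species, and check in the output which parental branch phi describes, since the pulse can appear as 0.03 or 0.97.

Go ahead with that model for both sets of datasets, calling detections with a preset Bayes factor threshold, for example a Savage-Dickey ratio above 100. The runs without the pulse will supply your false positive rate at each number of loci.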